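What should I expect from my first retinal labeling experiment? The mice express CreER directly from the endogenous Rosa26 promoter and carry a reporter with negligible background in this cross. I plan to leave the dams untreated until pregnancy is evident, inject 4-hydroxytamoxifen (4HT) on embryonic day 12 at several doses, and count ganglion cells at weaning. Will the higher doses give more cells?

Best answer: Doing nothing until midgestation can be a problem when a system includes a promoter that awaits an inducer. Left unused through early development, it may become unresponsive, probably by epigenetic silencing. That is why mice with rtTA and Tet-controlled CreER at Rosa26 need doxycycline from embryonic days 2–4, and why more 4HT can't rescue a late start.

Your mice share the locus, but they have no Tet promoter. Rosa26 transcribes CreER continuously from early embryogenesis, so the protein will be there when you inject, and the early window doesn't apply. Expect counts to rise with dose, with some scatter between litters. Wait for evident pregnancy as you intended, inject on day 12, and pick the dose that leaves the arbors well separated.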